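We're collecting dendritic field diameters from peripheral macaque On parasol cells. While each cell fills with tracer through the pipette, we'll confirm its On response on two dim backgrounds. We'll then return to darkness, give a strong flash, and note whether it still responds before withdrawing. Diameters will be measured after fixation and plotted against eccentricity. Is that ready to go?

Your final check follows a change of conditions, and cells can keep the imprint of those for some time. Acinetobacter from still and shaken starters, for example, makes different amounts of biofilm in an identical assay. In your cells, earlier backgrounds appear to lessen the suppression of weak responses in darkness, so a later dark gain can overstate how well a recording has lasted.

That may well happen here, but it misleads only when response size enters the conclusion. You are asking whether a strong flash evokes anything at all, and your result is anatomical. A shift in weak-flash gain can't make a dead cell respond or change its dendritic span. Run it as written: confirm the response in darkness, withdraw, fix, and measure the well-filled cells.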